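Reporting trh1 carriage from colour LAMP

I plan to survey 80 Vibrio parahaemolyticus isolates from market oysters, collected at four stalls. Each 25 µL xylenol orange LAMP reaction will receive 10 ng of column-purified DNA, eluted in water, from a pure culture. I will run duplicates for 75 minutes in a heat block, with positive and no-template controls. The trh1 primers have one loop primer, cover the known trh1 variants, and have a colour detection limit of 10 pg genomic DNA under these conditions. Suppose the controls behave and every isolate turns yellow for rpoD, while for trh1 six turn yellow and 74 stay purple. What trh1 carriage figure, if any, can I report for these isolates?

With a genome of roughly five megabases, our 10 ng amounts to nearly two million copies per tube, against about two thousand at the colour detection limit. That gives us a thousandfold margin, and because each template comes from a pure culture, a carrier should have the gene in essentially every genome. Even a tenfold error in measuring DNA would leave us far above the limit.

We might wonder whether having only one loop primer makes the reaction too slow, leaving some carriers purple at 75 minutes. But the 10 pg limit applies to these primers under these conditions, so that slowness is already counted. Sequence mismatch could matter more, although the known variants are covered and nothing here suggests a new one.

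The colour depends on amplification acidifying a weakly buffered mix, so we should think about what arrives with the template. Column-purified DNA in water brings little buffer or inhibitor, and the yellow rpoD reactions show that every extract supports both amplification and the colour change. Conversely, acidic extracts or widespread nonspecific amplification would fit poorly with 74 isolates staying purple. Sporadic contamination is unlikely to strike both duplicates of six isolates while sparing the rest and the blanks. The related trh2 gene differs at roughly one base in six, which makes efficient amplification across so many primer sites unlikely.

That leaves the denominator. Isolates from one stall may be related, which would matter if we were estimating prevalence across markets. Our question concerns these 80 isolates, however, and we have a readable result for every one, so relatedness does not alter the fraction.

We can report trh1 carriage of 7.5%, or 6 of 80 oyster isolates from four stalls, as determined by colour LAMP. We have good reason to be confident in that figure, and the plan can go ahead unchanged.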